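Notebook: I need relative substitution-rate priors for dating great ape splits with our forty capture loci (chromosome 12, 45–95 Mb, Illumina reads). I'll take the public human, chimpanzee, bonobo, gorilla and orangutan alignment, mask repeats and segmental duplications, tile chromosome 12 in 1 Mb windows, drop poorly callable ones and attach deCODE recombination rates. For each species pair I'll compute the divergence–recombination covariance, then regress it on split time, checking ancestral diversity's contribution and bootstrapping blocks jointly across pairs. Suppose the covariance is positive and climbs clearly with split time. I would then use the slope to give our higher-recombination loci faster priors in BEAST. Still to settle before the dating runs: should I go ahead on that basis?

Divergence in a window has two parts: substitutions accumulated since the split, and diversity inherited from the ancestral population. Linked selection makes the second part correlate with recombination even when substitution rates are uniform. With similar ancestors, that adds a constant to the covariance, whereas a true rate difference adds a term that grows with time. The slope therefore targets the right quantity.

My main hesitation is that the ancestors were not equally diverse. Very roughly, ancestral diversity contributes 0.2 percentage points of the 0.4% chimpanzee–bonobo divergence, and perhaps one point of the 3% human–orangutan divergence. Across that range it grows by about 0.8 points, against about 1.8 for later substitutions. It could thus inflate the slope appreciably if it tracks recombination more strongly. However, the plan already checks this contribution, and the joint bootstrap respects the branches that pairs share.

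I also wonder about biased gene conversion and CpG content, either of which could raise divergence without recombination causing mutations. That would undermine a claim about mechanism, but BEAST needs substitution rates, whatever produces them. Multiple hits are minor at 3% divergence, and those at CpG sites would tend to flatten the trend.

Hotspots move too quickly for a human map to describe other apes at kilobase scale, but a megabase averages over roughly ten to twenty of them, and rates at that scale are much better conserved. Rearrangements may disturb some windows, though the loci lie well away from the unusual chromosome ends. The fit includes those ends, however, so does it describe the region I am dating? Terminal windows both recombine heavily and diverge faster. Their excess grows with time, so they could produce the entire climb whatever happens between 45 and 95 Mb.

That argument leaves the interior slope unknown. What has been found experimentally in great apes, from limited evidence rather than from deduction, is that removing the ends can reverse the relationship: covariance in the middle of a chromosome can be negative and become more so at deeper splits. More efficient purifying selection may be responsible. Findings elsewhere are mixed, so the sign needs checking here, but I risk giving the fastest priors to the slowest loci.

I would therefore refit using only the 45–95 Mb windows before running BEAST, and vary those limits to test stability. The priors will follow that local slope, with higher-recombination loci made slower if it is negative. If its sign is uncertain, all loci will share one broad prior.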